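Can repetition make a measurement right? Protein chemists judge a tryptophan's exposure from its fluorescence, but in mildly alkaline buffer some proteins add overlapping light, probably from ionized tyrosine. A buried residue may then look exposed in every scan. Averaging reduces noise while leaving a second emitter's contribution intact.

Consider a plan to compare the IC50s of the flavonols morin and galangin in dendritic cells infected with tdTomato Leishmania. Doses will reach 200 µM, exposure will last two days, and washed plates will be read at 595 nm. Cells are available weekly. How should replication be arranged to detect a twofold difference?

These wells, like the protein, may hold an unintended light source in every replicate. If treated host cells glow, extra plates will merely sharpen an underestimate of inhibition, and a difference in brightness could be reported as one in potency.

In macrophages, flavonol aglycones mask tdTomato at tens of micromolar, probably through retained compound, and washed, blank-corrected readings can still mislead. Dendritic cells may behave alike, so spend the first week reading uninfected ones, treated and washed, at all doses. Only doses indistinguishable from vehicle qualify for fluorescence. Build the replication around Giemsa-stained slides, counting amastigotes in 200–500 cells per culture. Start with three independent infections, and let the spread of their count-based IC50s set the final number.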